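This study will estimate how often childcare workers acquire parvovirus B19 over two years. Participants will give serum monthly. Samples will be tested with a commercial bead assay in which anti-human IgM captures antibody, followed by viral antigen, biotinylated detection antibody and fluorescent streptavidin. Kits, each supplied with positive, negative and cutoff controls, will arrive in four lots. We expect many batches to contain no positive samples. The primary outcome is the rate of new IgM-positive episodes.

Negative results will enter the analysis only if an independently confirmed, weakly positive B19 IgM serum reads positive in the same run. A known negative serum must also read negative. Kit controls alone will not qualify a run, because they may consist of biotinylated IgM, which fluoresces with streptavidin even after the antigen or detection antibody has failed. A defective lot would then resemble months without transmission.

We will establish whether the kit controls bypass these two reagents by testing them with both omitted. Before use, each lot must correctly classify 8 to 10 known sera, including negative, weak and strong specimens. The independent positive's fluorescence and ratio to cutoff will be tracked by run and lot, against limits three standard deviations either side of the mean from good runs.

Samples from disqualified runs will be coded as missing until retested on a working lot or at a reference laboratory. Rates will be calculated only after retesting. These rules do not correct for cross-reactivity or for sampling before IgM develops.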